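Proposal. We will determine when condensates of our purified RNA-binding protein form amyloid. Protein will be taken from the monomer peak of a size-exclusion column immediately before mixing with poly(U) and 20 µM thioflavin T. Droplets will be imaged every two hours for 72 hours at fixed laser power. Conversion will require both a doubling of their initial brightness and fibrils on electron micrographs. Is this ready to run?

Review. Carried-over aggregates often spoil such kinetics, but using the fresh monomer peak deals with that. My concern is the rule that two tests must both be passed. It sounds rigorous, yet if either test can stay negative during a real event, it overrules any amount of good evidence from the other.

Brightening is such a test. Condensates can remain spherical and look as bright as they did on mixing while the sample turns to amyloid. This is unexplained and rests on visual judgement of one protein, so yours may differ. If it behaves alike, though, you would report no conversion with fibrils in plain view on your grids.

Please remove brightening from the definition altogether, and keep the images as a record of condensation and shape. Measure total fluorescence in a sealed plate at constant temperature, at 15-minute intervals from mixing, with identical agitation throughout. Subtract a blank containing dye and poly(U). Scale each clearly rising curve from zero for fresh condensates to one at the plateau, and report the time to reach 0.5 across independent preparations. Retain the electron microscopy, on both fresh and aged samples, and define conversion as a sustained bulk rise accompanied by new, unbranched fibrils.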